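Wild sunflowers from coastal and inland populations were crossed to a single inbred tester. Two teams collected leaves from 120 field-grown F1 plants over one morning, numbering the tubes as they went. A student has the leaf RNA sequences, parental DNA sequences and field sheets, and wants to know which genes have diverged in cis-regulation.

Most people would first compare the populations' mean allelic ratios directly.

**1. Why does that fall short, and what should come first?**

Sharing a cell cancels only influences that scale both alleles equally. Alleles can react differently to light, temperature or circadian time, and in an hour and a half outdoors, order can affect more genes than population does.

First plot population against collection order. If one group was finished before the other began, report the differences as confounded and resample. Adjustment would be extrapolation, and flat trends within groups would not exclude bias. A sound design plants contrasting populations in adjacent pairs within randomised blocks, interleaves collection, and records order, time, team and position. Speed, stage matching and randomised libraries are no substitute.

**2. If the groups overlap, how should the student proceed?**

Call SNPs from parental DNA and phase them against the tester. Swap alleles in the reads, remap, and discard reads with biased mapping. In each sample, retain SNPs with both alleles, at least ten reads and an absolute log2 ratio below two, accepting that this loses extreme true imbalance. Count each assignable read once per gene.

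Then fit each gene with precision weights:

log2(wild count/tester count) = population + block + team + cubic polynomial of order within each team.

Add design covariates such as source latitude, and simplify the curve if samples are scarce.

**3. What should be reported and checked?**

Give the numbers of genes responding to order and to population, and compare population effects before and after adjustment. Under a linear trend, unadjusted bias equals the slope times the gap between the groups' mean collection times.

Confirm that each sample's log ratios are roughly symmetric around zero, variation exceeds counting noise, and siblings agree best at shared haplotypes. This validates counting without excluding confounding. Surviving differences support cis-regulatory divergence in leaves under these conditions, while adaptation needs further evidence.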